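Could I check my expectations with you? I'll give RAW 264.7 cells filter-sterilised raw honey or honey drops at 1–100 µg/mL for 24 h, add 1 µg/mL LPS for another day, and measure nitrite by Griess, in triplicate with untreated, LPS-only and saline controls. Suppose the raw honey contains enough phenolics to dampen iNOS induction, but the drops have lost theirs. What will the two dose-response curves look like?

Picture what a macrophage meets when the honey arrives. Your top dose adds roughly 0.4 mM sugar to medium already containing 11–25 mM glucose, so it feels no meaningful osmotic or acid shock. Over the following hours, glucose oxidase from the raw honey may make a little peroxide. If that killed cells, nitrite would fall and mimic inhibition. But the honey is only 0.01% of the medium, and the cells should clear that trickle easily. Substantial killing is unlikely, and a viability reading after collecting the supernatant would confirm this.

During its first day, the cell may also meet endotoxin that passed through the filter, which could blunt its later response to LPS. Even a generous allowance of 1 µg per gram of honey gives only 0.1 ng/mL, however. That is unlikely to produce much tolerance to your ten-thousandfold larger challenge.

When LPS arrives, the cell should therefore be healthy and responsive. It makes iNOS over several hours, and nitrite accumulates for the rest of the day. Leave the honey in place so that exposure continues through induction.

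On your assumption of sufficient phenolics, the raw honey curve should start near the LPS-only value at 1 µg/mL and fall as the dose rises, most clearly at 100 µg/mL. Expect partial inhibition, probably without a lower plateau, since these doses deliver little phenolic material. The drops should give an approximately flat line at the LPS-only level, while untreated and saline wells without LPS stay near baseline.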